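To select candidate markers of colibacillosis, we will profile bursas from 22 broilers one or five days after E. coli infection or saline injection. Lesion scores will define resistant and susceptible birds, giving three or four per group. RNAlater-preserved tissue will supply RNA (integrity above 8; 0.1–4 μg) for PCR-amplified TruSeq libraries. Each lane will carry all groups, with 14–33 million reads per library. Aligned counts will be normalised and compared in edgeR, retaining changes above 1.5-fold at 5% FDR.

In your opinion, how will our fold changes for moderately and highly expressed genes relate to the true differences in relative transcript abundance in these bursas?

I start with a transcript in the bursa and ask where it could be lost. RNAlater and integrity above 8 make serious degradation unlikely. Some copies are left behind during extraction, poly(A) selection and reverse transcription, and PCR favours some fragments by length and GC content. Those biases can be large between genes, but I am comparing the same gene between birds, so they mostly divide out. The wide input range could affect library complexity, yet even 0.1 μg contains many copies of a moderately expressed transcript. A false hit would need a gene-specific bias approaching 1.5-fold that also tracked group, and I see no reason to expect one.

Next the fragments reach the flow cell. Every lane carries all groups, so lane effects are shared. With 14–33 million reads, these genes should have hundreds to many thousands of counts, giving counting noise of roughly 10% or less per library. Reads lost in alignment should also be a similar fraction for a given gene across groups.

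Finally, counts become ratios. A few strongly induced transcripts could take reads from everything else and make unchanged genes appear reduced. The TMM normalisation in edgeR handles that, along with depth differences, unless a large share of genes shifts in one direction, which seems unlikely here.

I therefore expect your fold changes to track the true differences in relative transcript abundance closely, in both direction and approximate size. With three or four birds per group, estimates that only just pass selection will tend to be somewhat inflated, and some real modest changes will be missed. The values describe whole bursa, including any change in its cell mixture, and they are a sound basis for choosing candidates. I would expect qPCR on the same RNA to agree well.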